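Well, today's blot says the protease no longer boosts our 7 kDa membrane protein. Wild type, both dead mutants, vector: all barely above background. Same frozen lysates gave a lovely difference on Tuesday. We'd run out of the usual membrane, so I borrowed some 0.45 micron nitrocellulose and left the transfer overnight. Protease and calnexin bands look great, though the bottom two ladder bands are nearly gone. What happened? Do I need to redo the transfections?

Your 7 kDa protein almost certainly went through the membrane, along with the bottom ladder bands. Small proteins are poorly retained on 0.45 micron nitrocellulose, especially overnight. There's no need to redo the transfections.

Rerun the same lysates and transfer onto 0.2 micron membrane, ideally methanol-activated PVDF. Use Tuesday's settings, or try a cold wet transfer at 100 V for 30 to 45 minutes with 20% methanol and no SDS. If you're stuck with the borrowed membrane, shorten the transfer, stack two sheets and probe both.

Check that the small ladder bands are there before blocking. If they are and your protein is still faint, suspect freeze-thaw damage and try an untouched aliquot before making fresh lysates.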